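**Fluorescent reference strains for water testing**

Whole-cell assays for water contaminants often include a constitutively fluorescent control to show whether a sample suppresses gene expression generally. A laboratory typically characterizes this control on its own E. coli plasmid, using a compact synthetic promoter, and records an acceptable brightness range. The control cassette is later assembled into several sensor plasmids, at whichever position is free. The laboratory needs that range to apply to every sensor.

Brightness may not survive the transfer. RNA polymerase contacts the assembly scar upstream of a compact promoter, and changing these four bases can shift expression over tenfold. Preserve the characterized junction wherever possible. Otherwise, measure all intended junctions and, at the worst, insert 36 random bases between scar and promoter. Screen about two 96-well plates against the original control, then retest and sequence matching clones. Screening matters because spacers designed to be inactive still affect expression unpredictably. Few promoters have been examined this way, so confirm brightness in each finished sensor.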